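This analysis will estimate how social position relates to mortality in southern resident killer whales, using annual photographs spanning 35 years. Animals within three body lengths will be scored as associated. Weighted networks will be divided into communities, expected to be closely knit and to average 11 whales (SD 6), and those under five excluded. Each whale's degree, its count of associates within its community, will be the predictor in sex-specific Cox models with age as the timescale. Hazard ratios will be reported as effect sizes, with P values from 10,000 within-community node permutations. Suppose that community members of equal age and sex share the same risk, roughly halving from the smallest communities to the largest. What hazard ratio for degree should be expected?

Within-community degree cannot exceed community size minus one, and in closely knit communities most whales will sit near that ceiling. Degree will therefore largely measure community size, running from about four in the smallest to roughly 20–25 in the largest. Because the Cox models compare whales across communities, they will credit degree with the lower mortality of larger ones.

A halving of risk over roughly 20 associates gives 0.5 raised to the power 1/20. We should thus expect a hazard ratio of roughly 0.96–0.97 per associate, or about 0.5 across the full range, even though being better connected than fellow members confers no benefit.

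The permutations keep each whale in its community and so preserve this relationship. Their hazard ratios will centre on about the same value below one, and the P value will usually be non-significant. That test remains valid, but the raw hazard ratio cannot be reported as the effect of individual position. We will instead stratify by community, or enter community size and community-centred degree separately, whereupon the hazard ratio for degree should be about one.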